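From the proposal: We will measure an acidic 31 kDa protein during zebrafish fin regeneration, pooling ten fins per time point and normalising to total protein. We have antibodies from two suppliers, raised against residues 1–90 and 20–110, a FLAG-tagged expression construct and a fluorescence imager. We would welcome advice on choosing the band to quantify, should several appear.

Reviewer's comment: The two detection tools recognise largely the same thing. Tests with a common weakness tend to fail together, so their agreement adds less certainty than it seems to. Drug formulators meet this when milling a fragile compound with a carrier. Thermal, diffraction and infrared tests can all suggest success although much of the drug is gone, probably degraded, because none establishes how much remains intact.

Here, seventy shared residues could draw both antibodies to one abundant, unrelated protein. The construct may reinforce the mistake, since FLAG can slow migration more than its mass predicts. The evidence comes from one mammalian protein, so this is only a suspicion in fish, but the time course could end up describing the wrong molecule.

The applicants should not select a band because it is strong, shared and level with the tagged product. Their target may be fainter and lower. They should add an antibody against the C terminus and run untagged, tagged and empty-vector samples together, taking position from the untagged product. Each candidate should then be tested with every antibody in equally loaded normal and verifiably depleted fins. I would support quantifying the band that weakens throughout and matches the untagged protein.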